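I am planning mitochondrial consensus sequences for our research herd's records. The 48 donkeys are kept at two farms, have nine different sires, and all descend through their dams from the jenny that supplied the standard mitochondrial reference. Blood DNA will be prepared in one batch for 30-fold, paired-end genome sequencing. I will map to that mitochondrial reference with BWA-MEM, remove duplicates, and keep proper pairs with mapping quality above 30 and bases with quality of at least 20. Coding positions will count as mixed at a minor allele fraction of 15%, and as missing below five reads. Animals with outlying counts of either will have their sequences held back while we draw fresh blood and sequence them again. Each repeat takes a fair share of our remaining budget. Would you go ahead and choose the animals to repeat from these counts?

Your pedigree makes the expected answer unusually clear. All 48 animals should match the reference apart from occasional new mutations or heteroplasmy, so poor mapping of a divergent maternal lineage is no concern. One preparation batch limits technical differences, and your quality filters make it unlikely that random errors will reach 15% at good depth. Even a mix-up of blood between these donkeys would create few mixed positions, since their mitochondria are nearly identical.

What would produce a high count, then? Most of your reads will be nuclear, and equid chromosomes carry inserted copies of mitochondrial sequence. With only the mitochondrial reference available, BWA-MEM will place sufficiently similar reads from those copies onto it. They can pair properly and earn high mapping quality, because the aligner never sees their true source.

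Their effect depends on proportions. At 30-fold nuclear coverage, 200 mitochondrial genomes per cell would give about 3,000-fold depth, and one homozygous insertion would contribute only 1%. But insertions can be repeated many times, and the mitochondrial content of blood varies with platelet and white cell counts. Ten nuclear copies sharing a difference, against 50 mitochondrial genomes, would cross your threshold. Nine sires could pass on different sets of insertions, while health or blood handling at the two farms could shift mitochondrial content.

How much did I have to assume to reach 15%, though? I needed both a fourfold drop in mitochondrial content and ten copies carrying the same difference. At 200 mitochondrial genomes per cell, those ten copies give under 5%, and even at 50, an ordinary homozygous insertion gives under 4%. Their share could also rise if the authentic reads failed to map, but every animal descends through its dams from the reference jenny. Whatever the sire or farm, those reads should map along the whole coding region and keep the nuclear reads a small minority.

Nuclear copies may therefore leave a few mixed calls, and an occasional outlier could persist, but nothing about this herd suggests that they would dominate your list. An animal far above its herd mates more probably has foreign DNA, a poor library or a sample low in mitochondria, and fresh blood is a sensible response to each.

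Yes, I would go ahead and choose the repeats from these counts. Since many animals may score zero, reserve the repeats for a clear excess over the herd, beyond one or two stray sites, and hold those sequences back as you planned.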